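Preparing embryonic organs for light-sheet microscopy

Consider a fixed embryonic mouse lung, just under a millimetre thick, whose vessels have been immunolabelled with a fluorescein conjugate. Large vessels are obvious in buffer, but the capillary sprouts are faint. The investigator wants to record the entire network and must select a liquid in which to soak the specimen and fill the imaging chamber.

The liquid affects the dye as well as the tissue. Iohexol (Histodenz) and related iodinated contrast agents dim fluorescein and other xanthenes, whichever microscope is used. More iohexol means less signal, so RIMS, at roughly 80-88%, can leave a transparent lung with undetectable sprouts. An antifade is unlikely to help, since the loss does not appear to reflect faster bleaching.

The remedy is to obtain part of the refractive index from other solutes. OPTIClear reaches 1.47-1.48 in this way. For 100 mL, dissolve 32 g iohexol, 20 g N-methylglucamine and 20.5 mL 2,2'-thiodiethanol in a little water, adjust to pH 7-8 with hydrochloric acid and make up to volume. Agitate the washed organ gently in at least three volumes at 37 °C for about six hours. Image promptly in the same medium, using optics suited to that index, and store the organ in PBS.

Dimming is reduced but persists. Because experience comes largely from brain, confirm on a spare lung that central sprouts stand out from background.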